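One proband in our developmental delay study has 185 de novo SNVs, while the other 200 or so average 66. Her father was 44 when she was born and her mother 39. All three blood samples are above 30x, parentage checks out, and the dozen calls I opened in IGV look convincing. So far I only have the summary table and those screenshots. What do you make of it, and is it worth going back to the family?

My best bet is real germline hypermutation, provided the calls are spread across the genome. Her parents' ages would predict roughly 80 to 95 SNVs, so she has about twice the expected number. The leading explanations are paternal chemotherapy before conception or, less often, a parental DNA repair defect. The alternatives are postzygotic mutations, including an expanded blood clone, a deletion in a parent's blood that hides inherited variants, or a technical problem affecting one sample.

Before contacting anyone, get the VCF and alignments and plot positions and allele fractions for all 185. Germline calls should centre on 0.5, whereas a lower peak suggests mosaicism or artefact, which a second tissue and independent assay can separate. Check contamination and gnomAD overlap too, since common or clustered calls suggest missed parental alleles. Variants hidden by a parental deletion look convincing in IGV and phase to one parent, so if calls pile up in one region, check both parents there for loss of heterozygosity. If you find it, mask the region and see whether the remaining count fits their ages.

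Then phase the calls with a tool such as Unfazed. Short reads should resolve a fifth to a third. Normally about 80% are paternal, so a stronger genome-wide skew implicates the father, while an even split suggests an early embryonic origin. Compare the mutation spectrum with chemotherapy signatures, and screen both parents' repair genes, including MPG and XPC.

If the excess holds, it is worth going back through her clinician, within your consent terms, to ask about cancer treatment before conception and family cancer history, and to collect a cheek swab. Review her coding variants as usual, because the high count alone doesn't explain her delay.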